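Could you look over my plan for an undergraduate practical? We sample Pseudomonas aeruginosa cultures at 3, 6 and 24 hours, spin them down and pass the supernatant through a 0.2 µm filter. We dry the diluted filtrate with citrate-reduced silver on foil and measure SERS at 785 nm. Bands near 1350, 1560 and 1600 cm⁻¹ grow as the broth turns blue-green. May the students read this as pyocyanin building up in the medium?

Yes, that reading is appropriate. Spectra can part company with broth colour when washed cells are dried with silver, because drying seems to release pigment held inside them. Your filter removes the cells beforehand, so the drop contains only what was already in the medium.

Proceed as planned. Confirm the pattern against pyocyanin on your colloid, and run sterile medium as a blank. Keep dilution and drying constant. If students need concentrations, prepare standards in equally diluted medium and stay within the range where the signal still rises with concentration.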